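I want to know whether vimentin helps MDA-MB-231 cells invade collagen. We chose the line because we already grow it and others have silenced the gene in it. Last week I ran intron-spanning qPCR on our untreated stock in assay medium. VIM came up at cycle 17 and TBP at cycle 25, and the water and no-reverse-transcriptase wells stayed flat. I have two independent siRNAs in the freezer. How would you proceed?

Most people would simply transfect the line they have, and here that is right. Following precedent fails when a line barely transcribes the target, leaving siRNA nothing to remove. That is why you would normally consult untreated controls from unrelated RNA-seq studies, and reconsider any line consistently below one part per million. Your own stock has already answered the question, since VIM appears eight cycles ahead of TBP with clean controls. Transfect each siRNA alongside a non-targeting control, confirm protein loss, measure invasion, and check any effect by rescue with siRNA-resistant vimentin.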